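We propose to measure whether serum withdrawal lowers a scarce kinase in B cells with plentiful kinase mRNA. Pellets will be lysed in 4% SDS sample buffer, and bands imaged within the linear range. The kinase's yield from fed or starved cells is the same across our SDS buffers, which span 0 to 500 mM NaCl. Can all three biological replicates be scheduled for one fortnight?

Saturation would be most reviewers' first query, but imaging in the linear range disposes of it. I paused instead over committing every replicate to one lysis method, because a method that recovers only part of a scarce target can reproducibly make little look like nothing. RGC-32 in B cells behaves this way: 4% SDS alone misses weak expression that appears with 300 mM NaCl, perhaps because ionic interactions outlast the detergent.

For that to threaten this schedule, there would have to be a pool of kinase that salt recovers and plain buffer misses. The proposal says that yield is independent of salt in both culture conditions, which is just when the standard buffer should be kept. I support the fortnight as planned, with three independent cultures and each fed and starved pair on the same blot.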